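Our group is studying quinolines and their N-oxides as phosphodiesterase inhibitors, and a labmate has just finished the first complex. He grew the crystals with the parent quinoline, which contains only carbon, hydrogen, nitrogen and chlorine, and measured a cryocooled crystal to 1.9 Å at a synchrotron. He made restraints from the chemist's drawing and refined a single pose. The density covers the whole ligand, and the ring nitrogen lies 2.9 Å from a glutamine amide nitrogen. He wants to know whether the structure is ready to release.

His procedure suits this ligand, and the structure can go forward after normal validation.

The chemist's drawing becomes an unsafe guide when a quinoline carries an oxygen on its ring nitrogen. That oxygen can end up on an adjacent carbon, most likely forming a 2-quinolone, while restraints keep the incorrect model looking respectable. Irradiation is thought to be responsible, though there is little direct evidence. Other members of this series have that group, but he crystallized the parent quinoline, which contains no oxygen at all. There is nothing to migrate, so fixed connectivity is appropriate.

The remaining work is routine:

1. He should confirm that the restraint file matches the compound, including the chlorine position, ring planarity and a protonation state reasonable for the crystallization pH.
2. He should view the finished pose against the difference map calculated before the ligand was added. The fused rings and the strong chlorine density should fix its orientation.
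3. He should compare ligand B-factors with those of the surrounding side chains, and consider partial occupancy if they are much higher.
4. He should inspect residual peaks, clashes and nearby waters, and check that the glutamine amide is oriented sensibly for its other neighbors.
5. He should run the validation report and deposit the coordinates and structure factors with the parent quinoline's chemical definition.

Provided the angles are reasonable, the 2.9 Å contact can be reported as a hydrogen bond from the glutamine to the ring nitrogen. Parallel refinement of a quinolone or a search for rearrangement in late frames would add nothing for this crystal, and release need not wait for either.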